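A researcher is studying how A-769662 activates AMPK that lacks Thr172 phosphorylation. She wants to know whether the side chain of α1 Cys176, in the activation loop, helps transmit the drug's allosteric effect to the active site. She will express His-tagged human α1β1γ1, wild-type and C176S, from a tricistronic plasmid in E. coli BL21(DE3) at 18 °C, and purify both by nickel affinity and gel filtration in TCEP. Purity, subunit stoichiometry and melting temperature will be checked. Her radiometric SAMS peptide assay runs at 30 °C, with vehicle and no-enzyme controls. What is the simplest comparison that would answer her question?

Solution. The natural comparison is activation by A-769662 in wild-type and C176S, each relative to its own vehicle rate. For a difference to implicate transmission, the two proteins must begin in equivalent states and both must bind the drug.

Thr172 phosphorylation is unlikely to interfere, since E. coli lacks the upstream kinases and none is added. Cysteine oxidation could distinguish the proteins artificially, but purification in TCEP makes that improbable. Misfolding or subunit loss should be caught by gel filtration, stoichiometry and melting temperature.

The drug's binding site is less easily dismissed. It lies between the kinase domain and the β1 carbohydrate-binding module, and strong activation by A-769662 alone, without phospho-Thr172, depends on phosphorylation of β1 Ser108. Bacterial expression does not leave that residue blank, because AMPK autophosphorylates it. Its occupancy therefore depends on the weak intrinsic activity of each construct during expression. An activation-loop substitution could reduce that activity, yielding a pure, stable, correctly assembled mutant with less phospho-Ser108. That enzyme would respond poorly to the drug even if Cys176 played no part in relaying the signal. None of the planned checks would reveal this. It is a credible risk, although the mutant may turn out to be phosphorylated normally.

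Raising the drug concentration helps separate weaker binding from weaker activation, but cannot be trusted to compensate for the missing phosphate. Comparing fold activation alone is also fragile, because basal activity will be close to the no-enzyme background, so absolute rates are needed as well.

She should compare A-769662 dose responses of wild-type and C176S at matched Ser108 phosphorylation, measuring occupancy in both preparations by mass spectrometry first. If it differs, she should allow further autophosphorylation with MgATP, repurify and confirm the match before interpreting anything. With that satisfied, a lower activated plateau despite comparable basal activity would be reasonably strong evidence that the side chain contributes to coupling, whereas overlapping curves would show that serine can do the job.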